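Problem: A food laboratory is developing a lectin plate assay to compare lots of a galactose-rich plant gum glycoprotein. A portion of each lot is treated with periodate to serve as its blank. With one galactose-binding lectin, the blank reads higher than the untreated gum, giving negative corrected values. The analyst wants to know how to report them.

Periodate spares sugars that lack vicinal diols, including 3-substituted galactose. Damaging outer residues may expose these survivors, so one lectin can gain binding while others lose it. Stop subtracting oxidized gum, and use blocked, uncoated wells for background. For each lectin separately, compare untreated and mock-treated gum with a range of periodate doses. Exposure is only a possible explanation, so reduce residual aldehydes and check whether competing sugar suppresses the raised signal. If it does, report carbohydrate binding to partially modified gum.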